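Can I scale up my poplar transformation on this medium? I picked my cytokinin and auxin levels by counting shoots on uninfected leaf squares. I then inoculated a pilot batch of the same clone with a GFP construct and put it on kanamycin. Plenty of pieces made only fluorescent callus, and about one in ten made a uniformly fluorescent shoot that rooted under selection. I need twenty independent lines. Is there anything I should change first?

**Best answer:** Go ahead with your current medium. Hormones chosen on uninfected leaves sometimes fail to regenerate transformed cells, leaving fluorescent callus and no fluorescent shoots. That is when you would compare other auxins in small dose steps under selection. Your pilot already produces rooted fluorescent shoots, and some callus without shoots is normal. At one in ten, twenty lines take about 200 explants on average, so inoculate 300 to 400 to cover chance and losses. Keep one shoot per explant, and verify lines by transgene PCR, negative vir PCR and Southern blotting.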